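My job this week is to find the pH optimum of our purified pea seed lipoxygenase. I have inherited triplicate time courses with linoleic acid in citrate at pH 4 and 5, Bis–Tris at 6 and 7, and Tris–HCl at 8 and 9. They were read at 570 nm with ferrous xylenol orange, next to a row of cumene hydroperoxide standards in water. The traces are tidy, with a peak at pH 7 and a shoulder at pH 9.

Before I believe that shoulder, I need to know what a fixed amount of hydroperoxide looks like in these six solutions. Standards in water cannot tell me. I would have expected the perchloric acid to erase any differences, but the assay stays sensitive to the sample's buffer and pH. Going from Tris at pH 8 to pH 9 can add half again or more to the signal, which is enough to invent a shoulder. My triplicates would all agree on it, too.

So I need six curves, each with its own blank, made from the same stocks and at the same molarity as the reactions. I will run them with new time courses, adding 150 µL of fresh reagent to 30 µL of each solution and waiting 15 minutes. For every time point, I will take off the enzyme-free reading and divide by the corresponding linear slope. Only then will I fit rates and locate the optimum.

Whether linoleic hydroperoxide shifts exactly as cumene hydroperoxide does is uncertain, so I will also test a known concentration of it in all six.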